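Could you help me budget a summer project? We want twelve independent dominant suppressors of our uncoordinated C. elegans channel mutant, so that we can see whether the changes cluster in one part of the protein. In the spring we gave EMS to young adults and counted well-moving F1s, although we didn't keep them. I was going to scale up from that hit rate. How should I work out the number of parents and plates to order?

Set the spring rate aside, because it probably overstates your yield badly. EMS lesions turn into mutations after a variable delay, which with adult parents can extend into the F1 embryo. Most of those good movers may have been mosaics unable to found a suppressed strain.

First, run a pilot with L2 parents, whose germlines have enough divisions ahead to fix mutations. Synchronize by hatching bleached eggs without food, then treat after 16–24 hours of feeding at 20°C, or later if your mutant molts late. The case for exactly L2 is slight, so accept L1 to L3.

Next, plate the parents in small groups and single several movers per positive plate over the whole laying period. Sibling clusters should be modest. Credit a plate with one line only when a candidate produces suppressed F2. If many fertile candidates fail, move treatment earlier.

Finally, calculate:

Parents needed = 12 × pilot parents / independent heritable pilot lines.

Divide by the pilot's parents per plate for your order, then add plates for singling and a generous margin, since small counts are noisy.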